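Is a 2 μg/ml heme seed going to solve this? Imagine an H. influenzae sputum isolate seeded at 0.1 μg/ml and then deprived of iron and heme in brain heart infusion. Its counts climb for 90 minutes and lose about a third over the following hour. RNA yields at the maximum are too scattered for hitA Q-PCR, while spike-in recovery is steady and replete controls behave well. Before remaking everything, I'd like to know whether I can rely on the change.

Data like these arise when a starvation-sensitive strain gets too little heme in its seed. Growth looks normal at first, yet RNA yields are already unusable for Q-PCR at the highest count, so sampling just ahead of the fall cannot save the run. The cells may lack enough internal heme to keep respiring, though that explanation is unproven.

Yes, you can rely on it for this pattern. The 2 μg/ml seed preserves viability and gives consistent transcript data, with iron and heme regulation still visible.

Give the seed two hours at 37°C in brain heart infusion with 2 μg/ml heme and 10 μg/ml β-NAD. After one wash in phosphate-buffered saline with 0.1% gelatin, put about 2 × 10⁷ CFU/ml into broth with β-NAD and 150 μM deferoxamine, adding no heme.

Requirements can vary by strain, so confirm hitA/gyrA in three cultures, and count half-hourly until at least 40 minutes beyond your last sample. Should scatter persist with good spike-in recovery, try more seed heme or briefer starvation. Start with 2 μg/ml.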